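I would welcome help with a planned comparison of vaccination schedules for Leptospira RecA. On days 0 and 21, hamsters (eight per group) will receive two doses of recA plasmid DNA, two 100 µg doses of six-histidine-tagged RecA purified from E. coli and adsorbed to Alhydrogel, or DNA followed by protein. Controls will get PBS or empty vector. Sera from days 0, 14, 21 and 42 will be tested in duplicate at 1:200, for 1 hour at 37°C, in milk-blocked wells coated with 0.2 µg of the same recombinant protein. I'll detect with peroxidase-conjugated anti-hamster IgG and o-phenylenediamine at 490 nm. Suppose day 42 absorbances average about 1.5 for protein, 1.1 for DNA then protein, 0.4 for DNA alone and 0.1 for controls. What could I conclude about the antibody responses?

An indirect ELISA assumes that the coating is essentially the antigen of interest, with nothing else that the animals were immunised against. This preparation also carries a histidine tag and probably traces of E. coli material, both of which the protein recipients encountered.

Six histidines form one small, usually weak epitope beside roughly 350 residues of foreign protein. Anti-tag antibodies would have to supply most of the signal to erase the advantage over DNA alone, which is unlikely. Contaminants can be more immunogenic, but a well-purified preparation puts only roughly 10 ng or less in each well. They might affect the smaller gap between 1.5 and 1.1, but RecA should dominate. An unrelated tagged protein purified identically would measure both contributions.

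Absorbance is also proportional to antibody only over a limited range, so readings at 1:200 can rank responses but may compress the higher ones.

The reasonable conclusion is that all three schedules induced IgG against recombinant RecA, with two protein doses giving the strongest day 42 signal, DNA followed by protein next, and DNA alone a modest response. Fold differences require serial titration, and these readings do not establish protection or rank cellular immunity.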